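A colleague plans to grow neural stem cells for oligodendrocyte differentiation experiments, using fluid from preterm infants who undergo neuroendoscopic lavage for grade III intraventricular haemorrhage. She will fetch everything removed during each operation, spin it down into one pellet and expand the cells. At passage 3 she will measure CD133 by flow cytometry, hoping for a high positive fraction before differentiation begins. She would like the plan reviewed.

The collection step needs changing. In grade IV haemorrhage, the bloody cerebrospinal fluid drawn before irrigation gives cultures that are about two thirds CD133-positive at passage 3, whereas lavage gives about a quarter. A combined pellet would probably be less pure than that first fluid alone. The advantage has not been established for grade III, but separation costs very little. She should ask the surgeon beforehand to draw the first fluid into a labelled 50 mL syringe before irrigating, and expand her differentiation stock from that syringe only.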